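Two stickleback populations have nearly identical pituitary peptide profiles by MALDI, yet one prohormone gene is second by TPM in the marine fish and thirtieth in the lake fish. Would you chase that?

I'd give it an afternoon of reanalysis before any new experiments. Rank is a poor measure of change, and similar MALDI profiles mainly show that the same peptides are present, so the results need not conflict.

1. Compare counts across individual fish with DESeq2 or edgeR. A few hormone genes dominate pituitary libraries, so a shift in one, such as prolactin in fresh water, distorts everyone else's TPM.
2. Check that sex, breeding state, season, holding salinity and capture stress were matched. Markers from the same pituitary lobe moving together could indicate uneven dissection or different cell proportions.
3. Inspect read coverage and paralogues, since sequence divergence or copy number differences can distort counts against a single reference. Reads piled in a long 3′ UTR can also raise TPM without more peptide-coding RNA, so check that the difference holds over the coding sequence alone, unless the libraries are 3′-tag.
4. Confirm that MALDI actually detects this gene's products, because large or glycosylated hormones fall outside a normal peptide profile.

If a difference of roughly twofold or more survives across fish, I would chase it with coding-sequence qPCR and targeted LC-MS using labelled standards, starting with six to eight fish per population and sex. Equal stores can conceal different secretion rates, so measure release from cultured pituitaries if tissue levels match. Rearing both populations at a common salinity would then help separate inherited from environmental effects.

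If the difference is small, or rests on one fish or one pool per population, I'd park it until there are replicates.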